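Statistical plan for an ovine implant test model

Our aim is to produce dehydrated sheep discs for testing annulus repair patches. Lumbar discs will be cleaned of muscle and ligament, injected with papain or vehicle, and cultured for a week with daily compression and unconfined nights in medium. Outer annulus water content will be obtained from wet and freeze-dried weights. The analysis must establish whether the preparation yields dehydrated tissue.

The unconfined nights in medium may let control outer annulus swell, making papain discs look dry even at native hydration. We will therefore randomize discs from every sheep to an additional day 0 group, sampled at dissection, and compare both cultured groups with it, accounting for animal. Only papain values below day 0 will support dehydration. If controls rise and the papain-minus-day-0 interval stays within a preset margin, we will report absent culture swelling. Evidence is sparse and mixed between labs, so first check fresh against vehicle-cultured sheep discs.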